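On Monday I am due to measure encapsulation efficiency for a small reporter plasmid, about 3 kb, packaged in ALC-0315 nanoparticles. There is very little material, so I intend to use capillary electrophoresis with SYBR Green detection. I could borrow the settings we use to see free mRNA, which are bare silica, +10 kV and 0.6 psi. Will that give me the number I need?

Those settings could flatter my encapsulation, since free plasmid comes out with the particles even though free mRNA doesn't. I'll use a dynamic neutral coating to stop electroosmotic flow and switch to −10 kV at 0.6 psi, where free DNA leads. The evidence for both is just one plasmid's traces, with no numbers attached, so I'll check that two known spikes raise the early peak as predicted. If they do, I'll try 100 × (1 − free/total), from intact and fully disrupted aliquots against matrix-matched standards. Otherwise, I'll withhold the figure and retune voltage against pressure.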